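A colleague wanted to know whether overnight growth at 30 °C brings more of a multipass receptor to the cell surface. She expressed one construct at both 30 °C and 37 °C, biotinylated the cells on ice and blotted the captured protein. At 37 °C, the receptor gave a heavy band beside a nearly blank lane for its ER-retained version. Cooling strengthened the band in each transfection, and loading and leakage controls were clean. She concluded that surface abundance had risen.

Her conclusion stands. Lysine-directed biotinylation can badly underestimate a surface protein that offers no accessible extracellular lysines, and clean loading and leakage controls would not expose that failure. One would then measure confocal overlap with a membrane marker and confirm it by fractionation. However, her exact construct already labels far above its retained version, and its sequence is identical in both conditions. The reagent clearly has amines to react with. She should report the normalized increase, with its variation across transfections, and keep using the assay.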